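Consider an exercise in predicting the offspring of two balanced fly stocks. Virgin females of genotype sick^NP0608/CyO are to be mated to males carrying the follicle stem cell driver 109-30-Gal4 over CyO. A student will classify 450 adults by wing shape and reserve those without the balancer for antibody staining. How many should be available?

Few or none should be expected. The familiar answer of one third, or 150, overlooks that a driver chromosome can behave as a mutant. This driver lies within *sickie* (*sick*) and does not complement the lethal allele sick^NP0608, although the published description is too brief to exclude survivors. Before expanding any cross between an enhancer trap and a mutant or second insertion, establish which gene houses the trap and count the offspring classes in a small trial. For these stocks, the student should choose a staining experiment that does not require both insertions in one animal.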